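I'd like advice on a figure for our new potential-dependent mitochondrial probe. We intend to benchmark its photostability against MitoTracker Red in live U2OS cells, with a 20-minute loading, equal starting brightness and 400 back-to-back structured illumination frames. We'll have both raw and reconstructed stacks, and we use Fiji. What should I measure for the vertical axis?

Nothing permanently ties your probe to its target, and a molecule that wanders off can be collected elsewhere and counted anyway. When antibody-secreting cells are loaded together into miniature open containers, for example, one cell's product can coat another's container and earn it a false positive.

For MitoTracker Red, the unintended collector is the endoplasmic reticulum, which takes up dye from light-damaged mitochondria. Whole-cell intensity then understates the loss and can initially rise. Your probe may leak at a different rate, so that measurement could put the two in the wrong order.

Put mitochondrial retention on the axis, with whole-cell retention as a companion curve. In Fiji, lightly smooth a duplicate stack and recalculate an Otsu threshold on each frame, since mitochondria move and dim. End the curve if the masks start admitting reticulum. Measure unfiltered data, using averaged raw images if reconstruction rescales intensity, then subtract background and normalise to frame one. Add one panel for off-target cytoplasmic signal relative to mitochondrial signal, and another for swelling, counting frames until the width at half maximum in reconstructed images has grown by a quarter.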